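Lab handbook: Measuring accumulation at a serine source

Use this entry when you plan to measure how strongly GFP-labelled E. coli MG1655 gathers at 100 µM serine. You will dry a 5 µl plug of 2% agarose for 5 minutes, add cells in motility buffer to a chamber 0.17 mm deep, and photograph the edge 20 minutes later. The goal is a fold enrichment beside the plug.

1. Load wild type around separate serine and buffer-only plugs. The second shows how many swimmers arrive without attraction.
2. Load MG1655 ∆tsr around another serine plug. It swims but cannot sense serine, so it should not accumulate.
3. Keep ∆fliC out of the baseline. These non-swimmers are absent beside the plug at 20 minutes, so dividing by them inflates enrichment. Their absence does not indicate repulsion.
4. Divide wild-type density at the serine plug by each swimming control's density, using the same distance band so that the counts are comparable. Report both ratios.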